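A mast cell researcher who introduces a gene and sees little change in secretion would naturally assume that the gene does little. But electroporation misses many cells, and these secrete into the same well. If half lack the plasmid, roughly half the effect vanishes. Any measurement of a whole population includes its unaffected members, and we ask users of our aquatic facility to read ablation results with that in mind.

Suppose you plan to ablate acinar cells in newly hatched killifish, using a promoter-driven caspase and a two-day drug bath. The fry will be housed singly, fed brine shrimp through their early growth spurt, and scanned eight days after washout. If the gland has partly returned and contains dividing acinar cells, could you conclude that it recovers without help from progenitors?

You would be measuring everything present without knowing what the treatment reached. Cells not yet expressing caspase would correspond to the mast cells without plasmid, and their growth to the unwanted secretion. They could conceal a real progenitor contribution, so you could not exclude one. Mast cell workers can remove untransfected cells with an antibiotic, whereas your best prospect is to change the timing.

In zebrafish, ablation at 5–7 days after fertilization, amid rapid proliferation, leaves about 6% of acinar tissue and permits early regrowth. Ablation at 7–9 days is virtually complete and reveals a delayed recovery, apparently from progenitors. By day 8 the volumes look alike.

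We suspect the same risk in killifish. Find when proliferation declines using 48-hour EdU labelling of untreated fry, and pilot treatments before and after that age. Book scans every two days from washout, and require dividing acinar cells to be nearly absent through day 4.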